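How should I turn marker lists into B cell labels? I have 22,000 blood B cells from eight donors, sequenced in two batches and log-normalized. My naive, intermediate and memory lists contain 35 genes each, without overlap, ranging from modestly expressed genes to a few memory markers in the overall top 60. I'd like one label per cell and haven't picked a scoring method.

Best answer: You'll be comparing scores across lists whose genes differ in baseline abundance. Whenever a background trait contributes to a measure, whatever has more of it gets undeserved credit. Attention researchers meet this when distractible people seem especially good at learning to ignore a distraction, partly because they have more to suppress.

In SCANPY and Seurat, the credit comes from drawing controls out of 25 expression bins. The top bin is so broad that roughly its upper third scores too high and the rest too low. Each list acquires its own offset, overlap or no overlap, and your memory list could absorb the other two states.

Make Adjusted Neighborhood Scoring your first choice. Score both batches together, with genes sorted by mean expression. Drop markers in the top 50, which can't be matched. For each list, remove its genes from the ranking and give every marker the 100-gene window with the nearest average. Average marker minus control in each cell, and take the highest score. Each signature should then average near zero over the whole dataset.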